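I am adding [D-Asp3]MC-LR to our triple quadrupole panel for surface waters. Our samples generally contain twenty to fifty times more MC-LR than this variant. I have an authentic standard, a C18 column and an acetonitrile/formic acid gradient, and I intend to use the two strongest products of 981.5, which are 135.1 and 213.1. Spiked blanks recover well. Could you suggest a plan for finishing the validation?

Change the transitions before you validate further. MC-LR can bring along dmAdda isomers, which lack a methyl on the Adda backbone, elute almost exactly with your analyte and produce both of your ions. They would raise the result without failing any of your checks, and spiked blanks do not contain them.

First, optimize 981.5 → 539.3 for quantitation and 375.2 for qualification. Among the known demethylated isomers, that combination points to D-Asp3. Add 599.4 as supporting evidence.

Next, include 553.3, 361.2 and 585.3, the corresponding dmAdda fragments, each 14 Da away. Look for all three beneath the analyte peak.

Then verify that your gradient resolves [Dha7]MC-LR, since it also yields 539.3. MC-LR marks its approximate position. Determine quantitation limits on the new, weaker ions.

Finally, take real extracts and calculate separate concentrations from 539.3, 375.2 and 135.1. Expect the first two to match, and treat a higher third value as a sign of hidden isomers. Nobody yet knows well how common they are, so this comparison is your best guide.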